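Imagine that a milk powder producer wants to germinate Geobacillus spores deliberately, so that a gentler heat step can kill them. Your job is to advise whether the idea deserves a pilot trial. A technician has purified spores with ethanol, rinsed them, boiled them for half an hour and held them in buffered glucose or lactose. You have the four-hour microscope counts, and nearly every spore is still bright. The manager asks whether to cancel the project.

You cannot decide from those counts. Ethanol activates these spores, and so does boiling, but boiling after ethanol can all but abolish their response to sugar. Expect 5% germination or less, even from spores that would otherwise nearly all respond. Rinsing in between does not protect them. Perhaps ethanol makes the inner membrane or germination proteins sensitive to heat, but that is unproven.

So how do you get counts worth acting on? Sporulate at 55 °C for four days. A harvest on day one or two, or a five-degree shift, can remove the response, and week-old cultures can give spores that ignore lactose.

Now comes the decision that matters most: activate only once. You can use 50% ethanol for an hour at 25 °C, followed by four water washes. Or you can wash with water alone, heat at 100 °C for 30 minutes and cool on ice. Water washing by itself will not activate them. If someone gives you a stock, ask how it was cleaned.

For an unfamiliar strain, grow three independent batches and divide each four ways: no treatment, ethanol, heat, and ethanol then heat. Incubate every portion at 55 °C with and without 100 mM glucose, usually a better trigger than lactose or casein hydrolysate.

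At zero and four hours, examine 100 to 150 spores by phase contrast. Dark and grey ones count as germinated. With a fraction p out of n spores, your standard error is √[p(1−p)/n], and anything under about 5% is below quantification. Save detailed time courses for a treatment that works.

If nothing responds, plate on rich agar, because those spores may well be alive. Judge the strain by its singly treated portions.

Finally, this knowledge rests on a few strains in one laboratory. It does not settle milder heating, reversed order, longer incubation, other genera or milk itself. Repeat the four-way comparison in the product, and then advise your manager.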